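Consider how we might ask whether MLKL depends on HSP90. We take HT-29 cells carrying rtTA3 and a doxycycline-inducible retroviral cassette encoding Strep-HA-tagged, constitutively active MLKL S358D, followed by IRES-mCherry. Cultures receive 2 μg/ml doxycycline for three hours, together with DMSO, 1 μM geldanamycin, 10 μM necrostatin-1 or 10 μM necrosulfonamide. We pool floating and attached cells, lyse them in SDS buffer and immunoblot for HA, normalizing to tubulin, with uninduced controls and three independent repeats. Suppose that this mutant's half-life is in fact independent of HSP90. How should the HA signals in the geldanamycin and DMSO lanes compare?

We start with almost no tagged MLKL, so each band reflects three hours of synthesis minus degradation and leakage. Allowing roughly an hour for induction and mRNA accumulation, and two minutes to translate each chain, we get about two hours of production. Degradation is the same in both lanes by assumption, leaving synthesis and recovery to consider.

Could geldanamycin suppress synthesis? At 1 μM it should engage HSP90 within the experiment, but rtTA3 is a bacterial repressor fused to activation domains, with no steroid receptor domain to make it an obvious client. Doxycycline, at about 4 μM, is saturating and will not run out. Translation can slow as client kinases disappear, but that develops over hours. Even a rough 20–30% drop during the final hour would cost us only 10–20% of the band. Halving it would require strong, early inhibition.

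Could unequal death distort recovery? Geldanamycin might reduce MLKL oligomerization and killing without changing its half-life. However, the protein must accumulate before membranes rupture, so we expect little lysis by three hours. Pooling floaters recovers detached cells, and SDS extracts membrane-bound MLKL. Even if 10% of cells in one lane lost all their tubulin but kept their MLKL, our ratio would move only about 11%.

We should therefore see about equal HA/tubulin signals with geldanamycin and DMSO, both well above the uninduced controls. A slight dip with geldanamycin is plausible, but a severalfold loss is not expected.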